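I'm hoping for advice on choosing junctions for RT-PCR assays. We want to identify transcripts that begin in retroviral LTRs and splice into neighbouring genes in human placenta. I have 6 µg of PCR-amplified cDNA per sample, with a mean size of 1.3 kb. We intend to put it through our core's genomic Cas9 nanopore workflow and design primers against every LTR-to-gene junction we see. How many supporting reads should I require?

Your 1.3 kb mean length stands out, because it means over twenty times as many ends per microgram as 30 kb DNA. The genomic workflow's phosphatase spares their 3′ hydroxyls, which apparently still take adapters. Expect most pores to be wasted, leaving too few reads for any threshold. Ligation artefacts can also mimic your junctions.

Ask the core to begin by terminating those ends. Each 50 µL reaction in transferase buffer needs 2 µg of cDNA, 0.25 mM CoCl₂, 0.1 mM ddGTP and 20 U terminal transferase. After two hours at 37 °C, they should stop it at 75 °C for 20 minutes and bead-purify. They can then dephosphorylate and cut normally. A thermolabile protease digestion, heat-inactivated before tailing and ligation, will release Cas9 and increase yield further.

Experience with this preparation is slim, so try one sample and look for minimal adapter occupancy. Include foreign DNA containing a guide site, and measure how often its reads join placental cDNA. Set your threshold with that background in mind, favouring junctions at splice sites that recur in independent preparations.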